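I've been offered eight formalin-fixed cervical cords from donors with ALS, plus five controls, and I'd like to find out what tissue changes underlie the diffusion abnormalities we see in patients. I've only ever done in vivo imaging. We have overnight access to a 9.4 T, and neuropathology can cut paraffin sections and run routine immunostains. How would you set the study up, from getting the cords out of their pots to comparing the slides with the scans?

I'd scan each cord intact, then cut it in a holder that preserves the MRI slice plane, piloting everything on one control first. Record age, post-mortem interval and time in formalin, since group differences in these can mimic disease. Choose matching levels, ideally those you image in patients, and ink one side.

Wash in PBS with 0.02 to 0.05% azide at 4 °C for one to two weeks, changing it regularly, to recover T2. Mount each cord straight in Fomblin or Fluorinert, remove bubbles, and allow several hours to reach bore temperature. Use the smallest coil that fits and log the temperature.

Start with 3D diffusion spin echo or segmented EPI at about 0.2 mm in plane and 0.5 to 1 mm along the cord, with minimum TE. Fixed tissue diffuses roughly three times more slowly, so try b = 2,000 and 4,000 s/mm², with 30 directions each and interleaved b0s. Add a shell around 8,000 if you want compartment models and have enough signal, plus an anatomical scan.

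Cut 4 to 5 mm blocks, ideally in a printed holder with blade slots, and photograph each face. Request adjacent 5 to 6 µm sections at three levels for neurofilament (axons), PLP (myelin), CD68 or Iba1 (microglia), GFAP (astrocytes), phosphorylated TDP-43 and H&E. Stain patients and controls together. Test antigen retrieval early, because years in formalin can weaken immunostaining, and keep Luxol fast blue as a myelin fallback.

Measure stained area fractions in QuPath, blind to diagnosis, in the lateral corticospinal tracts, anterior horns and dorsal columns, the last being a relatively spared internal reference. Draw matching ROIs on the MRI, which tolerates paraffin shrinkage better than voxelwise registration. Choose one primary comparison, such as corticospinal FA against neurofilament, account for repeated measures within donors, and check that it holds within the ALS group. Absolute diffusivities won't transfer to your patients, so compare the pattern and direction of changes.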